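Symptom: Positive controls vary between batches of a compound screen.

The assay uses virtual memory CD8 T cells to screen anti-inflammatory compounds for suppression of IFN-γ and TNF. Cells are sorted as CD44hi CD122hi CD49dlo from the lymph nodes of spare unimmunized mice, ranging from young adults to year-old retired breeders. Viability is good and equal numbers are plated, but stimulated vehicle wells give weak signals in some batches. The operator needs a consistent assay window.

Most people first increase the stimulus, but that cannot fix a difference in which cells were plated. This sort gate also collects Ly49+ CD8 regulatory T cells, and those expressing Helios make little or no IFN-γ or TNF. They peak around 10–12 months, so retired breeders may supply fewer responders per well.

To fix this, give anti-Ly49 clone 14B11 its own channel, adding Ly49A and Ly49G2 for stricter exclusion. Set the boundary using naive CD8 cells as the negative reference and NK cells as the positive reference. Divide the usual gate, record each donor's Ly49+ share, and sort both fractions. Use only Ly49− cells for screening, and match donor ages where possible.

To confirm the diagnosis, stimulate equal numbers of both fractions side by side and stain a fixed aliquot for Helios. The Ly49+ fraction should be Helios-rich and respond less, although its Helios− cells can make cytokines. Run this check before changing the screen, because the evidence comes from C57BL/6 spleens and labs have not all agreed.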